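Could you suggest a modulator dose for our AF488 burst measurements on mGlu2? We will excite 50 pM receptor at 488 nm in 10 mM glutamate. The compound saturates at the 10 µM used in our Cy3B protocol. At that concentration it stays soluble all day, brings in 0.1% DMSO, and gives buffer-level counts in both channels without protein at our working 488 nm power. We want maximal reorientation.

You are putting a large excess of ligand under bluer light, and a medium's own optical signal can be confused with its contents. Microbiologists can miss growth altogether when a coloured broth fades as the cells cloud it.

To spoil bursts, however, the ligand must add photons. The modulator BINA does so at 488 nm, probably by fluorescing, and is therefore cut from 10 to 1 µM for AF488, which still fully reorients mGlu2 with saturating glutamate. Your compound counts the same as buffer at the intended dose, wavelength and power, so there is no added light to reduce. Keep 10 µM, where you know it saturates, and run your normal burst search and background correction.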